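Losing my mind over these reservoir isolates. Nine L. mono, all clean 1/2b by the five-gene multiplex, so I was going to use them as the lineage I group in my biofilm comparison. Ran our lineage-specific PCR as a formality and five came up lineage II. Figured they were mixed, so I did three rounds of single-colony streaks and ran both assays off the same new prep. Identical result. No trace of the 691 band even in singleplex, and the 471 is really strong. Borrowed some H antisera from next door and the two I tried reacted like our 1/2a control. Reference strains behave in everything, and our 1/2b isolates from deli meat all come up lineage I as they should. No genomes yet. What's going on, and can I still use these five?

Your five are most likely real lineage II, serotype 1/2a strains that the multiplex miscalls. Keep them, but don't put them in your lineage I group.

The multiplex reads marker genes that usually track serotype but don't determine it. Some 1/2a strains, particularly from water, have lost lmo0737 (691 bp) and acquired ORF2819 (LMOf2365_2059, 471 bp) while keeping their antigens. They look exactly like 1/2b however often you repeat the PCR. Altered primer sites could also explain the missing 691, though not the strong 471. Less likely, these are lineage I strains with an unusual lineage PCR target, but then the H typing would have to be wrong too. Your purification and controls have dealt with mixtures and reagents, so you can stop streaking.

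I'd get short-read genomes for all nine, at about 50-fold coverage. Assign lineage and clonal complex through the Pasteur BIGSdb-Lm database, and infer serotype by core-genome clustering with references of known serotype. Then check both marker regions and their flanking genes to tell true loss from an assembly gap. In silico serogrouping uses the same markers and will probably say IIb again, so trust the phylogeny. If genomes are months away, Sanger sequence the seven MLST loci, or start with two or three for a quick lineage call. While you have the antisera, test the remaining three alongside both 1/2a and 1/2b controls, using motile cultures grown at 25 °C. Factor C is the useful one, as 1/2b has it and 1/2a doesn't.

Meanwhile, log them as "PCR serogroup IIb, lineage II by PCR, discordant" and run the biofilm assays with them as a separate group. Once confirmed, they can join lineage II, ideally analysed with and without them. Check relatedness first, since five isolates from one reservoir could be a single clone, and the same goes for the other four.

For lineage I, use those four and top up with other environmental isolates if possible. Before labelling them 1/2b, check their sequence type or O antigens, because a lineage I 4b clone, ST782, lacks the 597 bp marker and also reads as IIb. The deli isolates are a reasonable fallback, but they would partly confound lineage with source.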